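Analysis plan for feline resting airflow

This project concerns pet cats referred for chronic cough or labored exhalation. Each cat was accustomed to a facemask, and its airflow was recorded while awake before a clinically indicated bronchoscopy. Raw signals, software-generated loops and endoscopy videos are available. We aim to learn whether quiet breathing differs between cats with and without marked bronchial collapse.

Every expiration will be analyzed on a time axis, without resampling by volume. In dogs, severe collapse can cause quick initial emptying and then prolonged weak flow. Because that phase carries little air, loop concavity can appear normal, and the same would apply to any cat breathing this way.

We will verify the baseline and select five to ten stable breaths, each ending at the next sustained inspiration. Segments with leaks, purring or resting pauses will be excluded.

The primary outcome will be the time from flow's post-peak fall below 25% of maximum to the end of expiration, divided by expiratory time (Te). We will also plot unexhaled tidal volume, V(t), and compute 100 × ∫V(t)dt / (tidal volume × Te), which decreases with early emptying. The expiratory-to-inspiratory peak flow ratio and loop shape will be secondary outcomes.

Each cat's medians will be compared with bronchoscopy grades assigned blind to airflow. Canine cutoffs are provisional even in dogs and will not be applied. Whether cats show this pattern remains to be tested.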